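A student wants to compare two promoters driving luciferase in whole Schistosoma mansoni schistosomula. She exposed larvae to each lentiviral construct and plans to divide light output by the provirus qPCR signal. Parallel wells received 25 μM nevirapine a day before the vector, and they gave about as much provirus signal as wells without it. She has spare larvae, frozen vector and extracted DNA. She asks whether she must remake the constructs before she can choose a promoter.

**1. Does the nevirapine result justify remaking them?**

No. Intact schistosomula can give an undiminished signal under antiretrovirals even when integration occurs. This includes nevirapine, which needs no metabolic activation, so she should expect similar readings. The evidence comes from one laboratory, and the cause is unknown.

**2. How can she check each construct herself?**

She should compare active, DNase-treated vector with an equal dose heated at 65°C for two hours. At 24–48 hours, early and late cDNA should be near background in the heated group, and provirus should be clearly higher with active vector. She should then sequence vector–genome junctions, requiring the vector end plus at least 30 uniquely mapped host bases at mapping quality 30. Signal that survives heating or lacks junctions suggests plasmid carryover or unintegrated DNA.

**3. Can she then rank the promoters?**

If both constructs pass, she can compare light output per unit of relative provirus signal. She should not call this expression per intact copy, because only a small minority of junctions may carry the integrase signature.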